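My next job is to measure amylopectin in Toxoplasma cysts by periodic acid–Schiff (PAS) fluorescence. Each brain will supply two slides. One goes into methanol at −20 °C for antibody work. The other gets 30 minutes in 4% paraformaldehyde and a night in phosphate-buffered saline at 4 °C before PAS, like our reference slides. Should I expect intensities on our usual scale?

There's a second preservation method in this workflow, and handling can shift brightness in a way that passes for a change in content. Fixing and storing cysts in methanol does weaken their PAS fluorescence, for reasons unknown, so they score too low against established cutoffs.

For that to happen, though, the cysts being measured must have been in the methanol. Following each slide through, I see that only the antibody slide goes there, and it contributes no PAS reading. The measured slide is treated just like the references.

I expect our usual scale to apply. I'll fix and refrigerate as written, and keep the existing exposure and cutoffs.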